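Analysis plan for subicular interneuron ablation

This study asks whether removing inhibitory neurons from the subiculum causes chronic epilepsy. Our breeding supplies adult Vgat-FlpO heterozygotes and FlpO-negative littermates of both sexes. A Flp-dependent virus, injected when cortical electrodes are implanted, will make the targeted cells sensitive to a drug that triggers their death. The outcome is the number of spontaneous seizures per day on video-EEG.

Comparing carriers with FlpO-negative littermates is customary, but confounds ablation with genotype. Limited evidence suggests that half or more of operated carriers may seize without ablation, at rates resembling those weeks after it.

We will therefore randomize identically operated carriers to ablation, vehicle, or reporter virus plus drug. After two recovery weeks, continuous recording will cover at least one baseline week, treatment and four further weeks. Each week's effect will be the mean change from baseline in ablated carriers minus that in control carriers. Baseline seizures will limit any conclusion to worsening of epilepsy.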